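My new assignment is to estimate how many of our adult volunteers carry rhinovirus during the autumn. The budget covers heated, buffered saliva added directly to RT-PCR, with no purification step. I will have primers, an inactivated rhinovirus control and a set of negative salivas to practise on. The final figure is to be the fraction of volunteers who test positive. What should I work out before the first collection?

A rushed estimate could come out too low, with carriers counted as uninfected because I vortexed their tubes just before loading. In heated, buffered saliva spiked with inactivated SARS-CoV-2, resuspending the sediment gives later Ct values in a SYBR Green N1 assay, and some positives disappear. That isn't established for rhinovirus in naturally infected people, but I have no grounds to treat mixing as safe.

So my last mix will be when the buffer goes in. Each tube then gets at least five undisturbed minutes, and only supernatant goes into the well. If I knock up the sediment, I wait again.

Labs don't all see the same effect, so I need my own comparison. I'll spike the practice salivas individually, heat and buffer them, and split each into freshly mixed and settled portions for replicate wells on one plate. Consistently delayed or absent signals in the mixed portions, even from a couple of donors, would implicate mixing.

Since settling leaves some misses even with SARS-CoV-2, I'll describe my figure as the fraction detected and use settled supernatant throughout.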